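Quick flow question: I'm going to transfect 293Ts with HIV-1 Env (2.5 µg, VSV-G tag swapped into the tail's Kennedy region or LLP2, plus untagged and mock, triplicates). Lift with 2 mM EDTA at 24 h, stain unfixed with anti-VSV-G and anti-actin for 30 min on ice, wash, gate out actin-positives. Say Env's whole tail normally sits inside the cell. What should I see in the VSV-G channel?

An IgG is about 150 kDa and roughly 10 nm across, so it cannot cross an intact membrane, and endocytosis is negligible over 30 minutes on ice. Brief EDTA treatment leaves most cells intact.

Leaky cells could stain strongly for the tag. However, each holds roughly 100 million actin molecules against perhaps 0.1 to 1 million Env molecules, and both antibodies are the same size and present together. A breach admitting enough anti-VSV-G to register should therefore also mark the cell for exclusion.

The substitution itself could alter Env trafficking or membrane association, particularly in the amphipathic LLP2 helix. Yet even a severalfold change in surface abundance leaves an internal tag invisible. A positive signal would require roughly a thousand or more tags per cell to move outside. An eleven-residue, charged peptide downstream of an unchanged membrane anchor supplies no signal for that translocation, so this is unlikely.

Both the Kennedy and LLP2 constructs should therefore overlap untagged Env and mock in the VSV-G channel of the actin-negative gate. Any bright cells should fall mainly among the excluded actin-positives. A permeabilised aliquot would confirm that both tags are expressed and detectable.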